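How many of the molecules in a sample were made while preparing it?

Researchers who compare peptide mixtures sometimes mark each with a different mass tag, from a family called TMAB. Impurities in the tags can also put iodine on certain amino acids. The expected peptide dwindles, by different amounts with different tags, and its loss can be mistaken for cutting by an enzyme.

Environmental chemists meet something similar when extracting the pollutant 6'-OH-BDE 100 from sediment. Hot, pressurized solvent encourages its conversion, probably by rearrangement, into a form that appears as a separate peak. Anyone counting only the familiar peak misses part of it. In both fields, a step trusted with one task performs extra chemistry.

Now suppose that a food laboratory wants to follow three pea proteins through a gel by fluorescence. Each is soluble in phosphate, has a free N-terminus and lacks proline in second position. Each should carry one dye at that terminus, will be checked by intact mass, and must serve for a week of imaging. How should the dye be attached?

Here the trusted step is labeling, and the protein's other groups are the bystanders that might react. Unlike the altered pollutant, though, a misplaced dye need not give a separate peak. It could be counted as success, inflating the yield, so adding peaks together would solve nothing.

The natural candidates, 2-pyridinecarboxaldehydes, can form lasting attachments at neither the N-terminus nor lysine. That is known from just one protein scaffold, making it only a suspicion for peas. But one added label cannot prove its own position, and selectivity and stability vary with each pairing of protein and reagent.

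Before ordering in bulk, the laboratory should try two such reagents, a triazolecarbaldehyde and an oxazoline on every protein, recording masses before and after 24 hours of cold dialysis. Wherever multiple labels persist, it should locate even the single label by digestion and tandem mass spectrometry. It should then choose, protein by protein, whichever reagent leaves the most correctly placed dye after a week.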